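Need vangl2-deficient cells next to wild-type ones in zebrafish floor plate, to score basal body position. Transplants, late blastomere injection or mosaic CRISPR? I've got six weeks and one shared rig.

Go with transplants, provided you have vangl2 carriers or a validated morpholino. They give you labelled cells of known genotype beside truly wild-type neighbours. Mosaic CRISPR leaves you unsure which cells are edited, and late blastomere injection hits the floor plate unpredictably.

Inject donors at the one-cell stage with about 100 pg of membrane RFP mRNA, and give both donors and hosts about 50 pg of GFP-centrin. Add membrane GFP to hosts for cell outlines. At shield stage, move 10 to 20 cells from the donor shield into the host shield, working in Ringer's with antibiotics. Expect plenty of notochord clones too. Transplanting to the margin at sphere stage is easier, but you can't see dorsal, so the yield is lower. With a heterozygous incross, only a quarter of donors are mutant, so keep each with its hosts in agarose-coated wells and identify it the next day by its short axis or by PCR. Maternal protein can soften the zygotic phenotype, so check basal bodies in intact mutants first.

Screen at 24 hours and image laterally at about 28 to 30 hours, always at the same somite levels. Score position as a fraction of cell length, from 0 at the anterior to 1 at the posterior. Keep donor cells, anterior neighbours, posterior neighbours and distant host cells separate, and compare with wild-type into wild-type grafts. Aim for about ten informative embryos per condition over three clutches, with embryo as the replicate.

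Book two half-days a week, using week one for practice, weeks two to four for about 50 hosts a session, and the rest for repeats and analysis. Splitting clutches between 25 and 28.5°C stretches the shield window.

If you have no floor plate clones by the end of week two, or lose the rig, inject morpholino plus tracer into one blastomere at 16 to 32 cells and screen a few hundred. That needs only an ordinary injector.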